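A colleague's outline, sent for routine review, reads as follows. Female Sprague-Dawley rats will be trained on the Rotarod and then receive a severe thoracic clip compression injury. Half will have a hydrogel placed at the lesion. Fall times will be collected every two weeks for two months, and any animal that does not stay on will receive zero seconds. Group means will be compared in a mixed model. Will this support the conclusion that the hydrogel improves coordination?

Review: It can, provided that you establish what the zeros represent. In male Wistar rats after severe thoracic contusion, some trained animals do not grasp the rod at all. Your sex, strain and injury differ, so this is a possibility to check, and fall times alone cannot reveal it.

Please prespecify forepaw grasping as the attempt criterion, along with a retry limit and an analysis rule. A blinded observer should score grasping from video, independently of time. If almost all rats attempt, your model is fine as written.

If not, give non-attempt counts for each group and session, and fit the model both with and without those zeros, noting any change in conclusion. Refusals unrelated to ability or treatment would dilute a hydrogel benefit, whereas excluding incapable rats would flatter recovery.

To distinguish these, look for good retry performance, or for non-graspers that match rats staying on in same-week BBB score, weight, pain signs and cage-lid grip. Either would justify trying persistent non-attempts as missing. I recommend proceeding with these additions, keeping zeros by default.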